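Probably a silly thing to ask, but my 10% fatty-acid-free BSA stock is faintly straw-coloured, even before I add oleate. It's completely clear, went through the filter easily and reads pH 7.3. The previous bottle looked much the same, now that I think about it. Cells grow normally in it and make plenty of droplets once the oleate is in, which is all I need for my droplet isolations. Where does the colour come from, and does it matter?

That colour is normal for 10% BSA, and it doesn't matter for your droplet isolations. Albumin carries small amounts of coloured compounds from plasma, such as bilirubin and haem, and removing the fatty acids doesn't strip them all out. At 100 mg/mL there is enough to give a straw tint, which varies a little between lots.

Your stock is clear, at the right pH and doing its job, so keep using it. Store it sterile at 4 °C for a few weeks or in aliquots at −20 °C for longer, and replace it if it turns cloudy or develops a precipitate.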